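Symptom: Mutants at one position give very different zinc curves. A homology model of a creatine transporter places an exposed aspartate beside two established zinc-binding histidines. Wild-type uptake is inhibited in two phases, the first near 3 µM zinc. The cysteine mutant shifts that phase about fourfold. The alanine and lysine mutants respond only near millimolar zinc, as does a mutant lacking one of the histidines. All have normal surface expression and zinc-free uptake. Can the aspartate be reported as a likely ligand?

Diagnosis: Yes, the ordinary reading applies. An assignment becomes suspect when alanine leaves inhibition intact and modest lysine or cysteine shifts are used to defend the model, since those substitutions can act from positions that never touch zinc. Here alanine removes the high-affinity phase in a working transporter. The side chain is needed, and cysteine may partly replace it.

Action: Finish the analysis as usual.

1. Normalize each titration to its own zinc-free uptake.
2. Compare a single-component fit with v/v0 = f/(1 + [Zn]/K1) + (1 − f)/(1 + [Zn]/K2), where K1 and K2 are the high- and low-affinity IC50 values and f is the high-affinity fraction.
3. Give K1 and f for wild type and cysteine. Overlay the alanine and lysine curves on the histidine mutant to show that only background inhibition remains.
4. Report the aspartate as required for high-affinity inhibition and a likely ligand.

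Limit: Mutational assignments have a mixed record across labs, so check the contact against a zinc-bound structure when one is available.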